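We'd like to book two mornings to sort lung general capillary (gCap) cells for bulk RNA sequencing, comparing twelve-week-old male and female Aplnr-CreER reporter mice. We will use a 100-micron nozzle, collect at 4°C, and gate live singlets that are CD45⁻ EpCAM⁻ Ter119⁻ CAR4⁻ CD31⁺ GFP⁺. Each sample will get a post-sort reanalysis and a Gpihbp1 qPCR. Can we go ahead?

Most lung users worry about blood and epithelial carryover, which your exclusion markers already handle.

I am less sure about checks that an unwanted cell could pass as easily as a wanted one. Close relatives that share a selection marker often share the confirming marker too, so a mixed sample looks clean. For you, those relatives are labeled arterial and venous cells, and any sex difference in their abundance could be reported as gCap gene regulation.

Aplnr-CreER labeling is mostly gCap, but approximately 4% falls in arteries and veins by tissue counts, which may miss the smallest vessels. The sorted proportion is unknown. CAR4 exclusion removes aerocytes, which are scarcely labeled anyway, labeled venules express Gpihbp1, and reanalysis only shows that we hit your gates. As written, this yields gCap-enriched cells.

Let's make the first morning a pilot. Bring CD157 and Kit antibodies, with a fluorescence-minus-one control for each, as neither is validated for this job. We'll collect your original population, a CD157⁻ Kit-high fraction and the rejects. Test them for Slc6a2, Amigo2 and Gja5, which should drop in the selected fraction while Aplnr stays high. We'll then narrow the gates until depletion plateaus or cells run short, and book the full comparison.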